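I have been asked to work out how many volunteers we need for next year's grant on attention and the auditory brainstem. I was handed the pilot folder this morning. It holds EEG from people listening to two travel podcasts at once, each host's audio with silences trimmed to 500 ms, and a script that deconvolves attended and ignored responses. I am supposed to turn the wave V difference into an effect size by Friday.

The cortex reacts strongly when speech stops and restarts, even after only 500 ms, and attention alters that reaction. Deconvolved, it becomes a slow shift through zero lag, so I could end up powering the grant on a baseline difference. First I'll zero the EEG wherever either host is silent beyond 490 ms, keeping the timing, and recompute both responses from that one recording. I can't predict the shift's size, so I'll check that negative lags agree. I also need identical excerpts in both roles, because balancing hosts leaves differences between excerpts uncontrolled.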